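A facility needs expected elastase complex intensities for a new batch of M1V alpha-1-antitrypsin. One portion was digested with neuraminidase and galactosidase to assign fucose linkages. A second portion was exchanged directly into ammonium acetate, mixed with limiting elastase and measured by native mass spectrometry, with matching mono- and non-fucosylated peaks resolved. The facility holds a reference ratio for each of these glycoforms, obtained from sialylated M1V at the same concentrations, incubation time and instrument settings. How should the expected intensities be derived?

The usual approach gives each glycoform its own reference, which fails if M1V is desialylated before binding, because the fucose stays while its advantage disappears. Here, the enzymes touched only the linkage portion. The binding portion is sialylated, like the references, so the usual approach holds.

Each glycoform divides between complex and free inhibitor, giving intensities C and U. Its reference is R = C/U under matched conditions. Rearranging gives expected C = R × measured U. Apply this separately to the two glycoforms, and expect the higher ratio for the monofucosylated one.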